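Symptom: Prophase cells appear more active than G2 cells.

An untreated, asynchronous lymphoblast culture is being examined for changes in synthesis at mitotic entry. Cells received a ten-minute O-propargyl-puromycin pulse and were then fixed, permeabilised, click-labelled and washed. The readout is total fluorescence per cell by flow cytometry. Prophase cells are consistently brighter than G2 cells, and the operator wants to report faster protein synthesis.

Dismissing this increase as an effect of mitotic swelling would discard a valid measurement. That concern arises when biosynthesis is inferred from the buoyant or dry mass of living cells in early mitosis, because incoming solutes add to the slope. This readout counts label incorporated into nascent polypeptides in fixed, washed cells. Extra water and ions do not count as signal, so a swelling inhibitor is unnecessary.

Proceed with the standard analysis.

1. Exclude debris and doublets, and check fluorescence compensation.
2. Gate prophase cells as positive for both phospho-histone H3 and cyclin A. Gate G2 cells by replicated DNA content, cyclin A and the absence of phospho-histone H3.
3. Subtract each gate's background, using cells that went through the staining without a pulse. A cycloheximide control can confirm that labelling depends on translation.
4. Divide the median prophase signal by the median G2 signal within each sample, and summarise across independent cultures.

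Report a reproducible ratio above one as increased protein synthesis per cell in prophase.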